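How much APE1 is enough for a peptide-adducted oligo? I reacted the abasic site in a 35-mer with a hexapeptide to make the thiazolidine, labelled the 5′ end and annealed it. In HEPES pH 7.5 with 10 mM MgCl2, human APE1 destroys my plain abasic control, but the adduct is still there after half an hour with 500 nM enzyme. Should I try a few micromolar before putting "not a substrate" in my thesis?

Lower the magnesium to 0.1 mM and the pH to 6.8 before spending more enzyme. Micromolar APE1 barely cuts this type of adduct in your buffer, whereas about 20 nM is enough under these nucleotide incision conditions. Magnesium makes most of the difference.

1. Prepare 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2, and 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2. Both need 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Account for EDTA in your stocks, since it can easily bind 0.1 mM magnesium.

2. For each 10 µl reaction, anneal 60 fmol of labelled strand with 200 fmol of complement for ten minutes at 4°C. Do this immediately beforehand, as the adduct reverts faster in a duplex.

3. In each buffer, titrate 0.1 to about 600 nM APE1 at 30°C, sampling at 0, 5, 10, 20, 30 and 40 minutes. Expect a plateau near 10–20 nM. Above yours, add time, because a step after binding seems to be limiting.

4. Run 20% urea-PAGE and measure the adduct band as a fraction of its lane. Product alone misleads because contaminating abasic DNA makes the same fragment. Plot ln(fraction remaining) against time to get the slope −k and the half-life 0.693/k. Fit any faster early phase separately.

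5. Confirm that the adduct survives low-magnesium buffer without enzyme, and survives APE1 when 10 mM EDTA replaces magnesium. Run abasic and lesion-free duplexes too.

6. Repeat with a 3′ label. The downstream fragment should retain peptide and migrate behind the plain abasic product. This also reveals exonuclease pausing, which can resemble incision with a 5′ label.

Call it a substrate if adduct loss exceeds the controls and that fragment appears. Resistance requires failure in both buffers despite excess enzyme and long incubation, with the abasic control cut. State the buffer either way. These numbers rest on one short peptide in one sequence context, so measure your own, and do not extend the verdict to whole proteins or cells.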